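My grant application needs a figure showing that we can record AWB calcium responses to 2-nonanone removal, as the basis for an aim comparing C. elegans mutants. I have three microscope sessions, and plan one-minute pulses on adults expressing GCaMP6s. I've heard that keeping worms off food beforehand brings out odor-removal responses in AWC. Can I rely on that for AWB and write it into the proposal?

Most people would first pick adults from the lawn and image them immediately. In AWC, that can yield a whole session without an evident removal peak after one-minute pulses of isoamyl alcohol or benzaldehyde, even with working equipment. Adults first held without food do respond. However, the contrast is not consistent among laboratories, and you are using a different neuron, a repellent and a more sensitive indicator than GCaMP3. Food deprivation may help your recordings or may be unnecessary, so let your first session decide.

1. Prepare age-matched wild-type adults carrying your indicator, along with unseeded plates. Transfer worms with as little bacteria as possible.

2. In the first session, image about ten directly from food and ten after a fixed time on an unseeded plate. Alternate the groups, keeping the nonanone dilution, pulse and illumination identical.

3. Write down when each worm leaves food and when its pulse starts. Waiting in the chip counts, so load the fed animals promptly.

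4. Calculate ΔF/F₀ = (F − F₀)/F₀ from background-subtracted fluorescence, taking F₀ just before odor removal. Compare the groups using all technically sound traces, including flat ones.

5. If deprived animals respond better, use the second session to try several intervals and select one that works consistently. If fed animals respond just as well or better, use them with a uniform loading time. If both groups are flat, try other intervals and verify odor delivery.

6. In the third session, collect the figure's data under the chosen condition, staggering transfers to keep time off food equal. Show individual traces with their mean, and state the timing in the legend.

For the mutant aim, propose imaging each genotype both fed and starved, since a mutant that escapes suppression by feeding could otherwise look unusually sensitive to odor. Schedule the comparison first, and write the condition it supports into your methods.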